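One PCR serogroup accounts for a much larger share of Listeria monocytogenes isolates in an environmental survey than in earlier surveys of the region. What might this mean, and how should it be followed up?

It could be a real ecological difference, but first suspect repeated sampling of one clone or a change in methods. A serogroup contains many unrelated strains, so its share alone says little.

1. Recount using one isolate per serogroup per sample, allowing for clustering by site.
2. Compare habitats, seasons, enrichment and typing methods between surveys, since each can shift the proportions.
3. Retype a subset from single colonies with controls, confirming the species and checking for missed or contaminating bands.
4. Sequence representatives across sites, including older isolates. Near-identical genomes suggest a shared source, clonal spread or laboratory contamination, while diverse ones suggest a broader habitat effect. If the excess is IIb, check serotypes by core-genome clustering with known references, since some 4b and 1/2a strains in surface water have lost or gained markers and give that pattern however often you repeat the PCR.

If the excess holds, resample across seasons and compare the genomes with regional clinical and food isolates.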